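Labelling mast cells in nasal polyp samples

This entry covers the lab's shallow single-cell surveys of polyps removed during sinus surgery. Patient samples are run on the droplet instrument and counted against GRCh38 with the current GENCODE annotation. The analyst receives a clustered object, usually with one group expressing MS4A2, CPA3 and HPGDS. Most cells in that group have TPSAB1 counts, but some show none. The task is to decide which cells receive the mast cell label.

Scattered zeros arise because sequencing samples only part of each cell's RNA. A marker missing altogether from a poorly annotated species may instead be misnamed, as horse tryptase apparently is under RET, and that calls for checking the proteins behind unexpected markers. Here the curated human reference already reports tryptase correctly.

1. Compare total counts in positive and negative cells, because low depth favours dropout.
2. Apply routine quality filters, because damaged cells lose transcripts.
3. Label the remaining cluster as mast cells, because the combined markers outweigh a single zero.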